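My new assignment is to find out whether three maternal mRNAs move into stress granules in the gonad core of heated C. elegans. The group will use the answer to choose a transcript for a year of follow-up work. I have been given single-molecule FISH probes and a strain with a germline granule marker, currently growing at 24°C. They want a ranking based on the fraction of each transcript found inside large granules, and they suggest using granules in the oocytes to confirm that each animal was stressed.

The ranking only means something if there are granules for the RNA to enter. With worms brought up at 24°C, I should expect large core granules in fewer than one animal in ten. All three transcripts could then appear to stay outside, and we might abandon a good candidate. The suggested control would pass anyway, because oocytes still make granules in such animals. Adding a heat-shock reporter would not catch it either.

So I need worms raised at 20°C, and I will work in this order.

1. I will see whether the marker remains usable at that temperature. If it does not, I will obtain endogenously tagged TIAR-1 or combine the probes with CGH-1 staining.
2. I will let a new cohort hatch at 20°C and keep it fed there, with a thermometer beside the plates. I have no grounds to trust an overnight shift of the existing worms.
3. About two days after plating L1s, I will collect mid-L4s and leave them at 20°C for 18–20 hours more.
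4. I will seal the seeded plates and give them three hours in a 31°C water bath, holding some back at 20°C.
5. I will fix immediately, since about four hours of recovery would erase the granules.
6. Using size limits from heated and unheated pilot worms grown at 20°C, I will sort cores into large, small and no granules. Perinuclear P granules stay out of the masks, and oocytes are tallied apart.
7. Once large granules are present in nearly all heated cores and rare in controls, I will divide each transcript's signal inside them by its total core signal and rank the results.

If the cores stay empty while oocytes respond, I will check the temperature record and confirm that tiar-1 is intact before touching the bath setting. The warm-rearing effect is only thinly documented, so I will also heat one plate grown at 24°C to see how our strain behaves.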